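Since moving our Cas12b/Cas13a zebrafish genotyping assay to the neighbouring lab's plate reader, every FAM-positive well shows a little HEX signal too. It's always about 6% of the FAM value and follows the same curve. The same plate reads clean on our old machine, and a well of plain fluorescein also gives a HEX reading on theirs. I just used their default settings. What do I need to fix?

You need to correct for FAM bleeding into the HEX channel on their reader. Plain fluorescein giving a HEX reading shows that it's optical, so your assay is fine.

Their default HEX settings probably sit too close to FAM or use wide bandwidths. Copy the wavelengths and bandwidths from your old machine if you can. Otherwise, try excitation at 535 nm and emission at 570 nm for HEX, with 485 and 520 nm for FAM, using bandwidths of 10 to 15 nm. On a filter instrument, ask whether they have a narrower HEX set. Lowering the gain won't help, because it shrinks real HEX signal too.

If some bleed remains, or the optics are fixed, subtract it. Run a blank, a FAM-only positive and a HEX-only positive, subtract each channel's blank, and calculate the HEX to FAM ratio in the FAM-only well. At the current settings, corrected HEX is HEX minus about 0.06 times FAM, which also rescues your existing runs provided FAM wasn't saturated. The HEX-only well tells you whether the reverse needs correcting.

Fix the gains manually and save your own protocol, because automatic gain can change that ratio between plates. Check it once with known fish of each genotype, so that you know the bleed won't turn homozygotes into apparent heterozygotes.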